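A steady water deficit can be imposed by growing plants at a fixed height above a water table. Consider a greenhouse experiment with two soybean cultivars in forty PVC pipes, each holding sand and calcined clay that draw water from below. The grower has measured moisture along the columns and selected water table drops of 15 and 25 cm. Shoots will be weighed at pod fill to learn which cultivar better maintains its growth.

The comparison requires healthy controls, which moisture readings cannot guarantee. First, raise plants to maturity in the chosen clay, rejecting any product that brings necrotic spots or premature death, however well it wicks. Second, line all pipes, borders included, with polyethylene tubing left open at the base. A shoot harvest seems to make liners unnecessary, but without them even well-watered soybean may be stunted and root shallowly. This effect is unexplained and known from only one system. Growers wishing to dispense with liners should first compare shoot mass and rooting depth in replicated pipes of both kinds.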